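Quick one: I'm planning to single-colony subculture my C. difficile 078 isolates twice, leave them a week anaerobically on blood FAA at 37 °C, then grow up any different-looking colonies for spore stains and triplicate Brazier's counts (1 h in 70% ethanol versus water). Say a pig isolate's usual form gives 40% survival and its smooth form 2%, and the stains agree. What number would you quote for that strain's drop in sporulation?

If the number later proved wrong despite consistent counts and stains, I'd look first at the moment the smooth colony was picked. Both assays describe what grew from that colony, but neither shows that it descended from the usual form. A contaminant or a second C. difficile strain that sporulates poorly could give the same result.

How likely is that here? A passenger strain would have to travel through two successive single-colony picks, which is unlikely with well-separated colonies. A newcomer would have to land on the plate, grow anaerobically, tolerate the cycloserine and cefoxitin in Brazier's medium, and pass for C. difficile on the plates and stains. Meanwhile, a week on blood agar gives variants of the original isolate ample opportunity to arise and grow out. I think a true variant is much the likelier explanation, and I'd only become suspicious if it grew off the streak or its cells looked wrong.

I'd also ask whether ethanol survival really reflects spore formation, since a spore must both withstand the ethanol and germinate to be counted. A defect in either could lower survival without reducing spore numbers. To explain this gap, though, the smooth form would have to make plenty of spores that mostly fail to yield colonies, and I'd see those under the microscope. Your stains show fewer spores too, so that explanation doesn't hold up.

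I'd therefore quote about a 20-fold drop in sporulation, from 40% to 2% ethanol-resistant CFU, which is a 95% relative reduction or 1.3 log10. I'd describe it as the smooth variant compared with the usual form of that pig isolate, and give the medium and culture age at which both were measured.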